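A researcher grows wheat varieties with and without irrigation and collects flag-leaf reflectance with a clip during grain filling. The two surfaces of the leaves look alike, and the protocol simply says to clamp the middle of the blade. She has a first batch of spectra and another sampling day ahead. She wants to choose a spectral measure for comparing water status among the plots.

Question 1: She should first scan both faces of the same leaves in each treatment. How should she use those pairs?

Answer: She should test every candidate measure for face, irrigation and their interaction, allowing for pairing within leaves and grouping within plots. A blade has just one bulk water content, so any consistent disagreement between its faces is bias. It can rival the irrigation effect.

Question 2: Which face should score higher on (R860 − R1600)/(R860 + R1600), where R is reflectance?

Answer: The lower face should, since it tends to have higher R860 and lower R1600. This does not show wetter tissue. Water absorbs only moderately at 1600 nm, leaving room for anatomy and composition to interfere. Near 1400 and 1900 nm, where water dominates, the upper face reflects less.

Question 3: What should she report?

Answer: She should favor a measure that detects irrigation and ignores face. Equivalent water thickness from fitting the PROSPECT model is a good candidate, while 1600 nm indices need one fixed face. The evidence is limited to durum, so she should confirm her choice by weighing some leaves fresh and dry.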